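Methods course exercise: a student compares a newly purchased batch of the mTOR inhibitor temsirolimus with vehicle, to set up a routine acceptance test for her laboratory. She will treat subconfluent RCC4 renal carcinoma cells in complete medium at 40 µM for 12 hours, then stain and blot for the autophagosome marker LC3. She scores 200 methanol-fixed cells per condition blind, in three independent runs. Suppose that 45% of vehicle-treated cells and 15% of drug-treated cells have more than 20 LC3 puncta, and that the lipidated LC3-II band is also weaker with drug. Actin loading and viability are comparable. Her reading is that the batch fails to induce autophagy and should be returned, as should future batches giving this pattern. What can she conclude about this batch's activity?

Let's start with what a dead batch would look like. It should resemble vehicle, yet here the puncta-rich cells fall from 45% to 15%, and the blot agrees. Blind scoring and three runs make a counting accident unlikely, while comparable actin and viability argue against simple cell loss. Methanol extracts some soluble LC3, but both arms get it, and it couldn't explain the blot. So something in that vial seems to be acting.

Now, what does less LC3-II mean? It marks autophagosomes, but it is also consumed when they fuse with lysosomes, so we're seeing the balance of production and removal. These cells start with a large pool, even in complete medium. Inhibiting mTOR promotes autophagosome formation, but it can also boost lysosomal activity, and over twelve hours that could drain the pool. A perfectly good batch could give this pattern. So could reduced formation, and she would need to compare LC3-II accumulation with and without a brief lysosomal block to tell them apart.

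Would adding that make it a good acceptance test, though? Look at the dose. Temsirolimus inhibits mTORC1 through FKBP12 at nanomolar concentrations, and she's using 40 µM. At that level it can also inhibit mTOR independently of FKBP12 and broadly suppress translation, which might reduce the supply of LC3 itself. Comparable viability doesn't exclude that. And a batch that had lost 99% of its potency would still deliver 400 nM, enough to saturate the usual target. Even a convincing rise in flux could therefore pass badly degraded material.

So she can conclude that treatment lowers steady-state LC3-II and puncta, but neither the direction of autophagic flux nor the batch's potency is established. She shouldn't return this batch, or future ones, on that pattern. I'd base acceptance on a short nanomolar dose series, reading loss of S6 kinase phosphorylation at Thr389 relative to total protein, with a trusted batch run alongside.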